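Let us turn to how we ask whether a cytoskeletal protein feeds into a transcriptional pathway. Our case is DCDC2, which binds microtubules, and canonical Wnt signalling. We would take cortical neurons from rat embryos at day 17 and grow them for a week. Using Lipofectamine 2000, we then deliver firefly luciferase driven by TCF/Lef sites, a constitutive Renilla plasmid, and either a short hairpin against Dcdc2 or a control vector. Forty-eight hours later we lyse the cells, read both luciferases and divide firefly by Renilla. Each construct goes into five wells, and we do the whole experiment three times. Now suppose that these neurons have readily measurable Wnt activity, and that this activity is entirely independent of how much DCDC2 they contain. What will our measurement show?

We have one hairpin compared with a control vector, so the wells differ in hairpin expression as well as in DCDC2. A hairpin can repress unintended transcripts through short sequence matches, or burden the cell's small-RNA machinery, and repeating the experiment would simply repeat any such effect.

What would it take for this to move our reading? Both groups receive the same lipid and reporters, so they share the stress of transfection. If the hairpin killed some neurons or generally depressed expression, both luciferases would fall, and dividing by Renilla would remove most of the change. We would need a selective effect, such as appreciable silencing of a limiting Wnt component within 48 hours. Some hairpins do this, which is why we would want a second hairpin or a rescue before believing a positive result. But nothing here suggests that ours does, and it is not the outcome we should predict.

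Lipofectamine reaches only a small fraction of the neurons, but plasmids delivered together mostly enter the same cells, so our light comes largely from neurons that also received the hairpin. Their DCDC2 should decline while, by our assumption, their TCF/Lef activity carries on as before.

We therefore expect a clear firefly signal in both groups and about the same firefly-to-Renilla ratio. With the control set to 1, the knockdown should lie near 1 across the three experiments, within ordinary well-to-well scatter.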